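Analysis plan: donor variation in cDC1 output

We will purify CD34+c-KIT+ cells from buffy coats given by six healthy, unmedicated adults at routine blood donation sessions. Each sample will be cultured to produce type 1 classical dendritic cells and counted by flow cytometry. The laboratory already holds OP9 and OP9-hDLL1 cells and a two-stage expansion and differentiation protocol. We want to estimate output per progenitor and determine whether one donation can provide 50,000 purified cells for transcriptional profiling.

These donors are not mobilized, so expect only about 15,000 progenitors per 100 million mononuclear cells. Such progenitors may not expand in cytokines alone, and OP9-only stroma can support them poorly. Low output could therefore reflect the culture more than the donor.

We will omit pre-expansion and replace parental OP9 with human bone marrow mesenchymal stromal cells (MSCs). These probably sustain growth while OP9-hDLL1 provides Notch signaling. The replacement can raise live yield roughly tenfold and enrich for cDC1-like cells.

1. On the day before sorting, detach feeders with 0.05% trypsin. Irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy.
2. Dispense 2,250 MSCs and 750 OP9-hDLL1 cells per round-bottom well of a 96-well plate, in IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
3. Gently rinse off loose feeders after 24 hours and add 1,000 CD3−CD19−CD34+c-KIT+ cells per well.
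4. Provide 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Exchange half the medium, with cytokines, every six to seven days.
5. Sample pilot wells between days 14 and 21, then fix one harvest day for all donors.
6. Report total expansion, anticipated at around 100-fold, and XCR1+CLEC9A+ cells per input progenitor for each donor. This gate excludes the accompanying cDC2-like cells. Broader CLEC9A+IRF8+SIRPα− counts would overstate supply, and CD141 alone would admit CD14+ monocytic cells.
7. Calculate required progenitors as 50,000 ÷ (gated yield per progenitor × sorting recovery), and compare this with each donation's supply. Increase scale by adding wells.

Support for this research-grade recipe comes from one laboratory, its doses are not proven optima, and results elsewhere are mixed, with serum-free OP9 culture a possible alternative. Our pilot will therefore include donor-matched OP9/OP9-hDLL1 wells to verify the advantage.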